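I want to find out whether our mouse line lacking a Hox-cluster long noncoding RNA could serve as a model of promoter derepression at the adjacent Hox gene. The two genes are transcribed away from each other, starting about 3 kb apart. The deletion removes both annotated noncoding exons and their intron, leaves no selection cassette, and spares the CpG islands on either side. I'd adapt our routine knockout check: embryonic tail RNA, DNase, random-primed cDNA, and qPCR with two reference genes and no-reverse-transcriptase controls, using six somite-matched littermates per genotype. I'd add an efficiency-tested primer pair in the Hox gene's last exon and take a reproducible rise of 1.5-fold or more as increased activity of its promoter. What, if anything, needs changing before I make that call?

Your measurement itself looks sound. DNase and no-reverse-transcriptase controls cover genomic DNA, somite-matched littermates limit stage differences, and six per genotype should resolve a 1.5-fold change, about 0.6 cycles, if the standard deviation between embryos is around 0.3 cycles. There is no cassette to supply a foreign promoter, and with the start sites 3 kb apart and the CpG islands spared, the Hox promoter should be intact.

The harder question is whether extra last-exon RNA must have come from that promoter. Because the genes diverge, the DNA you removed lies upstream of the Hox gene. Hox clusters are densely transcribed, with the coding genes running in the same direction, and the spared CpG island on the far side of the deletion could also initiate transcription toward your gene. Removing both exons and the intron brings such sources closer and removes any termination signals that the interval carried on the Hox strand. A transcript that normally ends there could now continue through the Hox gene.

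I can't tell whether that happens in your line, but nothing in the design excludes it. Random priming would copy such RNA whether or not it was spliced or polyadenylated, and your last-exon primers would count it. The rise would be reproducible, genotype-dependent and absent from your no-reverse-transcriptase controls, even with the Hox promoter's activity unchanged. Intronic or exon-junction primers would not settle it, since a read-through transcript can contain those sequences too.

What separates the explanations is where the RNA begins. True derepression should increase transcripts starting at the normal site, whereas read-through should add RNA arriving from upstream.

So keep your design, but add a strand-specific RT-qPCR for Hox-sense RNA just upstream of the normal start site, in sequence retained in both genotypes, calibrated so you can judge whether it accounts for the last-exon increase. If the last exon does rise, compare capped 5′ ends between genotypes with a quantitative, cap-dependent 5′ RACE assay, which also catches upstream transcripts spliced into the gene. Call it promoter derepression only if the extra RNA starts at the Hox gene's own promoter.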